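When does a blank result say more about the medium than about the cells?

Bacteria from mouse feces incorporate virtually no EdU, a label for newly made DNA, when kept solely in diluted fecal liquid. Replace half of that liquid with rich, oxygen-free broth and they label well. The liquid alone is probably too poor to support replication. In general, testing an ability under meager conditions also tests the provisions.

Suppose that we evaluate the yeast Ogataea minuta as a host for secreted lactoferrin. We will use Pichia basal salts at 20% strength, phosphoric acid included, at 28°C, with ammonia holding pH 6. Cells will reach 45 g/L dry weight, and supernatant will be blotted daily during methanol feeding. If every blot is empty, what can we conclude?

This too is a performance test in a thinned medium, where scarcity could resemble inability.

| Part | Fecal bacteria | Yeast |
|---|---|---|
| Lean setting | Diluted fecal liquid | Diluted salts |
| Possible shortage | Unidentified | Ammonium, since less acid retains less ammonia |
| Tempting verdict | They cannot replicate | It cannot secrete |

Empty blots would thus be insufficient grounds for abandoning the host. The match has a limit, however: the bacterial signal never forms, whereas a protein may form and then be lost for good.

Pichia in one-fifth salts can suffer abrupt, complete proteolysis of its product despite ammonia control, perhaps because nitrogen runs out. Daily checks may come too late, so ammonium chloride belongs in the starting medium.

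Whether Ogataea shares this weakness needs testing. Compare cultures with and without 5 g/L ammonium chloride, added before pH adjustment. Sample every few hours for ammonium and reducing blots. A band that fades only without the supplement would implicate the recipe.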